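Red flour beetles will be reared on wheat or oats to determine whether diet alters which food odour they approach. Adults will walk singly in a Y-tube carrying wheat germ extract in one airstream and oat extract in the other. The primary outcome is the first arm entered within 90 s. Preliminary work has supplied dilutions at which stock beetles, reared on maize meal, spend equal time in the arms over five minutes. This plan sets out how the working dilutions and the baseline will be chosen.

Rationale. Working dilutions will be chosen on first entry within 90 s. The preliminary ones cannot be assumed neutral, since arm time is approximately entry probability multiplied by mean stay. An odour that arrests beetles for longer would tend to be diluted until it attracts fewer first entries, and that deficit could be misread as a diet effect. The argument is borrowed from bees choosing between lights and has not been established for these odours, so we will check it directly.

Retention. Each extract will first be offered alone, and we will record the proportion of entrants that walk out again. Unequal proportions will be taken as a warning that entry and time will disagree.

Calibration. Stock beetles will meet the pair at several concentration ratios in 90 s trials, with sides counterbalanced. We will compute the proportion entering wheat first and the index (tWheat − tOat)/(tWheat + tOat), with t denoting seconds in each arm. Each will be fitted against log ratio. The working ratio will be the one giving a first-entry proportion of 0.5. The ratio giving an index of 0 will be reported alongside it.

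Validation. A new batch of stock beetles must yield a 95% confidence interval for first entry wholly between 0.40 and 0.60. We will also plot the proportion in each arm at one-second intervals. Traces that diverge and later cross will be read as opposing biases, even if total times agree.

Disagreement. Should the two balance points differ, we will not seek a compromise ratio, which would probably leave some of each bias. Diet groups will be compared with the measured first entries and time courses of stock controls instead of with 50:50.

Controls. Apart from rearing diet, all groups will receive identical handling and identical exposure to the test airstreams, because exposure alone may shift preference.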